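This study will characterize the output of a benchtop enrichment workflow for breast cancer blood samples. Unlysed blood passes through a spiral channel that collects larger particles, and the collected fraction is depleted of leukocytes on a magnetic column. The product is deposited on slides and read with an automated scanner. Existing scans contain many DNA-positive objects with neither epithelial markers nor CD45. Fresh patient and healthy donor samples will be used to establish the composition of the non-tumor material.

**Rationale.** Bare nuclei will be scored as a class of their own. The spiral can retain them because of their size, and the column will pass them because they lack surface antigens. They may be the largest background class, well ahead of erythroblasts. Expanding only the antibody panel could leave around half the background unnamed.

**Staining.** Fluorescent concanavalin A will provide a positive signal by binding nuclear envelope glycans. The panel will also contain a DNA dye, epithelial tumor markers, CD45/CD16, glycophorin A and CD41. Every object will be photographed in brightfield.

**Calibration.** Because the lectin also binds cell surfaces and membranes exposed by permeabilization, we will apply it in suspension before fixation. Its concentration and cutoff will be set using intact cells and purposely isolated nuclei. These controls must remain distinguishable on finished slides.

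**Classification.** After tumor-marker-positive objects are excluded, each assignment will require the other three class stains to be below threshold.

- Concanavalin A will define bare nuclei.
- CD45/CD16 will define leukocytes.
- Glycophorin A will define erythroblasts.
- Continuous membrane CD41 with compatible morphology will define megakaryocytes. Punctate CD41 will be disregarded as adherent platelets.

Other patterns will remain unclassified.

**Reporting.** Each class count will be divided by input blood volume in milliliters and, separately, by the total number of DNA-positive, tumor-marker-negative objects.

**Quality control.** A reader will verify that scored nuclei have no cytoplasm. Donor blood will receive identical processing. Coverage above 90% is achievable, and a much lower value will trigger a review of stains and cutoffs before any new marker is added.

**Limits.** Evidence for the expected ranking is sparse, so we will examine it sample by sample on this instrument. Some patients may have abundant erythroblasts. The assay cannot establish where or when the nuclei were released, and unclassified objects may include tumor cells lacking our markers.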